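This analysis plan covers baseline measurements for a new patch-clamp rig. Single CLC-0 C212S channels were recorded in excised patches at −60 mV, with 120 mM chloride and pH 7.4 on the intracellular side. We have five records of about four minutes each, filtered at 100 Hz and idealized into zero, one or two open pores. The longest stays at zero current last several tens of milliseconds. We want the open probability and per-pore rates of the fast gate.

Whole-record analysis misleads when slow-gate closures add to the zero-current time, as happens with Y512A at this voltage and pH, and even with C212S at pH 5. Zero-current events longer than about five fast closed-time constants must then be excluded. These records, however, come from C212S at pH 7.4, where the slow gate stays essentially open. Their longest closures are what ordinary fast gating with a time constant near 10 ms produces. We will therefore analyze each record in full.

We will total the time at each level and calculate Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂). Writing Nᵢⱼ for the number of transitions from level i to j, we will obtain the opening rate as α = (N₀₁ + N₁₂)/(2T₀ + T₁) and the closing rate as β = (N₂₁ + N₁₀)/(2T₂ + T₁). Missed events will be corrected for if dwells approach the dead time of the filter.

As a routine test of pore independence, we will compare occupancies with (1−Po)², 2Po(1−Po) and Po². We will then report the mean and spread across patches.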